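A test timed for fast responses will report slow ones as missing. Reactive ceramics for bone repair, for example, can seem harmless to red blood cells in a standard one-hour test, yet rupture many over a day. The damage possibly comes from gradual changes in the surrounding liquid.

Behavioural tests are vulnerable too. Some mutant worms huddle after washing, while normal worms immediately start following a scent. With less time left and an older scent gradient, the mutants probably appear less attracted than they are. In each case, speed gets confused with capacity.

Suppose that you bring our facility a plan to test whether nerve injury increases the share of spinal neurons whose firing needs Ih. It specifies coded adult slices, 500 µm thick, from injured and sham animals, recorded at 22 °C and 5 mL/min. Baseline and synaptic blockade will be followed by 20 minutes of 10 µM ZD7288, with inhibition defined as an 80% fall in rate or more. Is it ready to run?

We would ask where the scoring time came from, because a limit carried over from quicker systems excludes whatever develops later. Twenty minutes belongs to thinner, warmer slices. Here it resembles the one-hour ceramic test, and deep neurons may start late, like the huddled worms, probably because the drug is slow to reach them. Nearly complete block can require 70–90 minutes. You would undercount dependent neurons in both groups and could miss a real effect of injury.

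Your assay needs its extra time after the treatment begins. Please revise it to 90 minutes of ZD7288, keeping the synaptic blockers present, and compare the last five minutes with the five just before the drug. Include vehicle runs of the same length. Our suggested duration rests on little data and may differ after injury, so we recommend voltage-clamping a few cells from each group at your depth, temperature and flow. Choose one exposure long enough for block of Ih to approach completion in both.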